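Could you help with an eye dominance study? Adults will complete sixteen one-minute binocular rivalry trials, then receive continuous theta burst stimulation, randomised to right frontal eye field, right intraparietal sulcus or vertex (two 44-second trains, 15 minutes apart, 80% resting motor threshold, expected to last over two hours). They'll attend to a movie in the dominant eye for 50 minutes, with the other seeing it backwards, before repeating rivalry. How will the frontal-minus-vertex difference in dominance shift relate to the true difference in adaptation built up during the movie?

The frontal-minus-vertex difference should be a fair estimate of the true difference in adaptation, in both direction and approximate size, within sampling error.

The point that deserves thought is that stimulation will still be active during the second rivalry test, whereas the baseline precedes it. Any direct effect of frontal stimulation on rivalry would therefore enter the change score. To mimic or conceal adaptation, though, it would have to alter the balance between the eyes. The frontal eye field is organised by visual space and saccade direction, and it receives signals in which the two eyes are already combined. Suppressing it on the right might affect attention to the left visual field, but both eyes see that field. It might also change the alternation rate or the amount of mixed perception, but those changes apply to both eyes and largely cancel in a dominance index based on each eye's share of exclusive viewing time.

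The movie is what treats the eyes differently, by directing attention to one of them for 50 minutes. If frontal stimulation weakens that selection, less adaptation will build up, and the later shift will be smaller. Randomisation balances initial dominance on average, while the vertex group shares the repeated testing, fatigue and decay of the aftereffect during measurement. You can therefore read a smaller shift in the frontal group as less adaptation accumulated during the movie.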